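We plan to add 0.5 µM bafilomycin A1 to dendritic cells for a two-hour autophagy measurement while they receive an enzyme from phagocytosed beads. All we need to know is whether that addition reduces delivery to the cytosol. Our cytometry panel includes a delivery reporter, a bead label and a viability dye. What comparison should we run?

Toxicity would be most people's concern, but your dye lets you exclude dead cells.

What caught my eye was the inhibitor, since a little surviving activity can drive a large response. Yeast with an uninduced gene can stain fully for its product, probably because slight expression saturates the blot. Bafilomycin can similarly leave acidity that may support escape. Results differ among labs, so a claim of pH independence needs checking by pH measurement and a second neutraliser, such as ammonium chloride.

That error requires treating the drug as proof of neutrality, though, and you are asking about the drug itself. If leftover acid keeps delivery going, your answer is still that delivery continues. Compare 0.5 µM bafilomycin with matched solvent for two hours, and report the difference.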